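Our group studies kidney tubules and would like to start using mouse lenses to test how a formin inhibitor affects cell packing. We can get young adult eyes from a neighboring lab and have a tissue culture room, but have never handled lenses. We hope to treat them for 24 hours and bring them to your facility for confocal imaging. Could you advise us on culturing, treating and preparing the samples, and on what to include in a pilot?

Start with six mice, giving one lens inhibitor and its partner matched DMSO (0.1%). Include two freshly fixed lenses to check that controls pack normally, and practice on spare eyes.

Open eyes from the back in warm PBS and transfer lenses with a wide-bore pipette. Culture each in 2 mL M199 with 0.1% BSA, antibiotics and 1 ng/mL FGF2 at 37°C and 5% CO2. Without FGF2, equatorial fiber packing deforms, while 5 ng/mL or more can tighten it and mask drug effects. Discard any lenses that cloud within two hours, then treat. For SMIFH2, try 10 and 25 µM, watching for toxicity. It also inhibits myosins, so follow up hits with a separately titrated blebbistatin comparison.

After 24 hours, photograph the lenses and fix in 4% paraformaldehyde for an hour at room temperature. Permeabilize with 0.3% Triton and stain overnight at 4°C with phalloidin and Hoechst. Bring them in PBS, and we can image them equator down in agarose wells on glass-bottom dishes.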